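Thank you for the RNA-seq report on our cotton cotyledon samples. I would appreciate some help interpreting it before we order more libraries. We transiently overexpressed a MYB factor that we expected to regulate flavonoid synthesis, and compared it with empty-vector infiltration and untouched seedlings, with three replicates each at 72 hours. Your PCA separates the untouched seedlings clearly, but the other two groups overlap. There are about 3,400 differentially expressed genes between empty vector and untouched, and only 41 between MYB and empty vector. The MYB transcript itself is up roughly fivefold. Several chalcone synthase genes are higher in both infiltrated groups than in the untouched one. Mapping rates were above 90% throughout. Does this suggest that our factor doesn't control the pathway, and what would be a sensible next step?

No, this doesn't rule out your MYB. The likeliest explanation is that the response to infiltration is masking its effect. The 3,400 genes show how strongly the cotyledons reacted to wounding and Agrobacterium, and chalcone synthase is a classic part of that response. It is also possible that too few cells were transformed, since fivefold is modest for a bulk sample, or that the MYB needs a bHLH partner. I would hold off on more libraries.

Start with the data you have:

- Look at the 41 genes for CHI, F3H, FLS, DFR, ANS, LAR and ANR, and run a ranked gene set test on MYB versus empty vector. A small, coordinated rise can miss per-gene cutoffs with three replicates.
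- Redo the PCA without the untouched samples, and check whether one weakly expressing replicate is diluting the result.
- Check the MYB's absolute counts, and whether likely bHLH partners are expressed. Fivefold over almost nothing is still very little.

Then run a qPCR pilot at 24, 48 and 72 hours, measuring the transgene and four or five pathway genes. Put MYB and control on opposite cotyledons of about six seedlings per time point, and compare OD600 0.2 with your current density to see whether the background falls. Include an intron-containing reporter to show how much tissue is transformed, and add a MYB plus bHLH treatment if yours resembles the anthocyanin or proanthocyanidin regulators. DMACA staining is a cheap readout for proanthocyanidins.

Check your strain and surfactant too. In cotton cotyledons, LBA4404 and Silwet L-77 tend to raise both expression and the wound response, while GV3101 is gentler but expresses weakly. If you used any of these, add EHA105 with 0.01% Tween 20 to the pilot as a compromise. The balance may differ in your plants, so measure the wound marker GhWRKY40 against untouched seedlings.

Patchy reporter signal would point to delivery, an effect only early or under gentler conditions to masking, and an effect only with bHLH to a missing partner. Sequence whichever condition gives a clear difference, with four or more replicates.

If none does, test the MYB on candidate promoters by dual luciferase assay in N. benthamiana, or silence it by VIGS in a cotton tissue where it is normally expressed. Negative results there would be much better evidence against your hypothesis.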